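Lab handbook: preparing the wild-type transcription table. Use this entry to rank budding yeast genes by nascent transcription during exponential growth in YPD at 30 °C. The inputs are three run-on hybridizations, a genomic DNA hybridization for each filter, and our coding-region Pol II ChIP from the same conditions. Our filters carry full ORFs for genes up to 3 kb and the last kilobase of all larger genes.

The table compares genes of very different lengths, read with two kinds of probe. Even after genomic DNA normalization, run-on signal falls with length more sharply than ChIP does. Repairing only the visible jump at 3 kb leaves short genes overrated within both classes, which makes steps 4 and 5 the essential ones.

1. Divide each run-on by its own filter's genomic DNA signal to remove probe differences. Normalize and average the replicates. Do not also divide by length, since the DNA signal already accounts for probe size.
2. Take log2 of run-on and ChIP values and compute z-scores over genes present in both, so their scales are comparable. Record the run-on log2 mean and standard deviation (SD).
3. Split the genes at 3 kb. Label is concentrated toward 3′ ends, so the two designs respond differently.
4. In each class, fit z-score against ORF length by lowess for each assay. Begin with a 20% span and widen it if the fit is noisy. ChIP has no run-on labeling step, so its curve sets the trend to retain.
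5. Define bias = run-on curve − ChIP curve, and compute corrected log2 rate = (run-on z − bias) × SD + mean. Use the curves because individual ChIP values include inactive polymerases, and real gene-specific differences should survive.
6. Inspect the fold error, 2^(bias × SD). If it stays near 1, keep the uncorrected values. Otherwise back-transform the corrected ones. Rank the genes.
7. Replot against length. The trend should match ChIP without an added jump at 3 kb.
8. Compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after correction. This matters because the procedure rests on one platform, and its own benefit has not been isolated.

Note on the table that it assumes a real ChIP length trend and uniform elongation speed, and that double-stranded probes also detect antisense transcription.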